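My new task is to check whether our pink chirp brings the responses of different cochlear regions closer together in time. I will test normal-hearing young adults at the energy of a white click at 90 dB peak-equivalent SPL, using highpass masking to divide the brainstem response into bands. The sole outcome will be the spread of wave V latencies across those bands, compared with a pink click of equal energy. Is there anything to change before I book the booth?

The spectrum deserves a moment's thought. If I were after the greatest amplitude gain at this level, I would choose white, since a pink chirp reduces basal responses by up to a third against its click and offers no extra percentage gain at the apex.

My outcome, though, is latency spread alone. A pink chirp still offsets the travelling-wave delay and draws the bands together. A somewhat smaller basal peak still has a latency I can read, and its height never enters my calculation.

So the usual procedure applies. I will record the click and chirp under the same series of masker cutoffs, subtract responses at neighbouring cutoffs, and mark wave V in each band, using replicate averages to confirm the peaks. For each listener and stimulus, I will take the latest latency minus the earliest across the same set of bands. A smaller range with the chirp will mean tighter timing, which is all I need to claim. I am keeping the pink chirp and booking the booth.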